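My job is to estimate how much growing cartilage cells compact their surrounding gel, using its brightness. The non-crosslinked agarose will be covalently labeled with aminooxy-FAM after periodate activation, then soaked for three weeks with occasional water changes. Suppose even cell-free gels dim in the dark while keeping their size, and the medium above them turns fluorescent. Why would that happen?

I'd suspect leftover unbound FAM, which can survive weeks of such soaking and still move. Why water clears it so slowly is unknown, though infrequent changes may simply be inefficient. Either way, I couldn't equate brightness with compaction.

I'll dissolve the agarose in DMSO, precipitate it with acetone, and leave it in acetone overnight before rinsing and drying. Then I'll photobleach spots in recast gel under culture medium. I'll calculate compaction only if they stay dark while spots in a gel spiked with free dye recover.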